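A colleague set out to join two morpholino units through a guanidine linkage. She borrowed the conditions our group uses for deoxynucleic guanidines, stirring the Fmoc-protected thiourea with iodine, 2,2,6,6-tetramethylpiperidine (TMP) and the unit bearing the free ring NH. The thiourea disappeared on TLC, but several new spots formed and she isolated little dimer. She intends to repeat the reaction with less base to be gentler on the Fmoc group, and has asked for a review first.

She should replace TMP with N-ethylmorpholine (NEM). Iodine and base turn the thiourea into a carbodiimide. TMP, although bulky, is a secondary amine and competes with the morpholino NH for that intermediate, so its adducts become the major side products. Using less leaves the competitor present. NEM is tertiary and cannot form a stable guanidine adduct.

She should dissolve the amine in dry dichloromethane, then add iodine, NEM and finally the thiourea. About 10–20 equivalents of NEM is a sensible start, because a large excess raises the yield and leaves Fmoc intact.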